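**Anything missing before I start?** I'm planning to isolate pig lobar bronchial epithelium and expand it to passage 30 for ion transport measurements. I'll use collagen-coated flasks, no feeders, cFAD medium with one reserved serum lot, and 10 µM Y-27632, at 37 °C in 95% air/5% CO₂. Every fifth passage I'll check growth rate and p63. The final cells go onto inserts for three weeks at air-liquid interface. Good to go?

**Accepted answer:** People will warn you about serum variability, but your single lot takes care of that.

I'd be more concerned that months of quality control never exercise the function you want. Early indicators can stay reassuring while something downstream fails, and forecasts built on them run high. In the little freshwater animal Hydra, a channel blocker produces many more of the surface cups that begin fluid uptake, with no detectable gain in labelled vesicles. Why is unsettled, but anyone budgeting from cups would run short.

You would be budgeting usable inserts from dividing, p63-positive cells, and you would probably get almost none. Pig airway cells taken to passage 30 in ambient oxygen pass your checks and even reach confluence, then nearly always lift off within about a fortnight of air exposure. The mechanism isn't known. Neither Y-27632 nor low oxygen at that stage saves them.

Get an incubator running at 2% O₂, 5% CO₂ and balance nitrogen before you collect the tissue, and use it for the entire expansion. Seed inserts at 200,000 cells/cm², give them two to four days to close, then feed from below at ambient oxygen, leaving Y-27632 in. Freeze stocks along the way, and run three-week pilots at your working passage, watching especially for resistance dropping to baseline by day 14.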